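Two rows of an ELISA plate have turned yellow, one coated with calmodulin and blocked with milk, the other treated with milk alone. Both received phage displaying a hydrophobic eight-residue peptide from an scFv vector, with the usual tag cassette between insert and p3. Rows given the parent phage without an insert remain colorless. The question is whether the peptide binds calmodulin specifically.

A quick verdict of "nonspecific" would blame the peptide for the whole fusion's behavior. Conceptually, background = vector contribution + peptide contribution + peptide-linker contribution. Parent phage measure only the first term. Separating the others requires changing the linker under the same peptide.

Therefore, replace the cassette with three alanines. Compare dilutions of both fusions and both empty vectors on calmodulin and milk, matching virion counts. Reduced background with preserved calmodulin binding implicates the old fusion, while persistent background suggests plastic or blocker binding. Precedent is sparse, so let this comparison decide.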